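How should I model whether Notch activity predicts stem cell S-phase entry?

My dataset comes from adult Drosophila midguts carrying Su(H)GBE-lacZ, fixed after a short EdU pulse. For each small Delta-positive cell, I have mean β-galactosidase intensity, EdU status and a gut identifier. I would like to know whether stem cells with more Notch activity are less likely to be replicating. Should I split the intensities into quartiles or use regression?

Most people would start with logistic regression on those intensities, but your predictor is probably mostly background and enteroblast spillover. Su(H)GBE-lacZ does not register the low resting Notch activity in stem cells. A flat slope would tell you little, and an apparent trend could reflect bright neighbours.

Repeat the labelling in E(spl)mβ-lacZ flies, where stem cells are generally weakly positive and enteroblasts are much brighter. Keep selecting stem cells by size and Delta. Average the signal inside eroded three-dimensional masks, then subtract the median from comparable cells lacking the reporter.

Validate that predictor before modelling it. Adult-only Notch RNAi should remove nearly all the stem cell signal relative to controls at the same temperature and reporter dosage. Since knockdown also eliminates bright enteroblasts, make sure normal stem cells away from them still show staining.

Now regress EdU status on continuous corrected intensity in the normal guts, using a logistic model with a random intercept for gut. Read the slope cautiously, because reporter linearity is unestablished and long-lived β-galactosidase records transcription from before your pulse.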